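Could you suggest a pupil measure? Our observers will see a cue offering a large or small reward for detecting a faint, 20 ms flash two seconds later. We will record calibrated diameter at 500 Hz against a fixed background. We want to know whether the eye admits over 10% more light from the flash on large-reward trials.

A slow signal read at a predictable deadline can conceal a late change in whatever drives it. That is probably why mean pupil size can miss preparatory effort, and why effort is better estimated by slope from about −700 to +300 ms around the target.

Your observers may well prepare that way, but it misleads only when size stands in for effort. You are asking about the aperture itself, and dilation that has yet to happen admits no light.

Use ordinary mean size. Average the cleaned diameter over the flash, convert it to area, and calculate each observer's ratio of large-reward to small-reward area. Then compare the group estimate and its confidence interval with 1.10.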